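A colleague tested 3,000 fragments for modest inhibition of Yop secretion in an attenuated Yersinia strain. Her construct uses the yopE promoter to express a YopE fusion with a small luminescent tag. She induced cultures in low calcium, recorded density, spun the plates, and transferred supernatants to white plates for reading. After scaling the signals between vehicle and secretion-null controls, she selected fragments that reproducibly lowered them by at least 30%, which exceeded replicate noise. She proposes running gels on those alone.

Send the selected fragments to gels as planned, checking for toxicity and interference with the luminescence reaction. Modest inhibitors can be lost when a screen reads yop promoter activity, because the feedback linking secretion to transcription appears to need a strong block. Although her construct uses a yop promoter, she measured tagged protein in the supernatant. Halving export should therefore roughly halve the signal above background, with no feedback required. Every fragment has already had its effect on secretion measured, and confirming only the hits is appropriate.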